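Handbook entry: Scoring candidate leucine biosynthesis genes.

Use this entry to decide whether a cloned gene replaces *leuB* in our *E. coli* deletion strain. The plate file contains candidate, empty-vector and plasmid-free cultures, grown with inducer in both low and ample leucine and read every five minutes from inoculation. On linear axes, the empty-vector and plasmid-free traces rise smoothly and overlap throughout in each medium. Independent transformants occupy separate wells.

An empty vector can create false rescue when it harms the host, for instance by promoting prophage lysis that an insert then relieves. Here, closely spaced readings show that the vector culture tracks the plasmid-free host without any early collapse. It is a sound control, so score the plate in the usual way.

1. Subtract the matching medium blank from each well, because the medium and plastic contribute to the reading.
2. Calculate growth rate and final density for each transformant. Treat transformants as the replicates, since successive readings of one well are not independent.
3. Compare the candidate with empty vector in low leucine, and report the difference with its confidence interval. This measures the benefit of the insert.
4. Make the same comparison in ample leucine, because a benefit from restored synthesis should largely disappear when the amino acid is supplied.
5. Record complementation if the advantage is specific to low leucine. Reserve claims about catalytic properties for an enzyme assay, since growth reports activity only indirectly.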